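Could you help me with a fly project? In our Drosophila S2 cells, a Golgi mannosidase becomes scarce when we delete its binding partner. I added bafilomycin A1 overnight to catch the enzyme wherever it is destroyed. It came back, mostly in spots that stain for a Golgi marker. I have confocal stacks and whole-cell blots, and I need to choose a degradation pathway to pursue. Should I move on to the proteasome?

Keep lysosomes on your list. Overnight bafilomycin can apparently block Golgi exit, so those spots may hold enzyme that would otherwise have reached lysosomes.

Grow control and knockout cells without bafilomycin. Give half of each E64d, leupeptin and pepstatin A for 24 hours, and leave half untreated. Isolate lysosomes, check their purity, and blot for the mannosidase and its fragments, which staining can miss. Normalize to a lysosomal membrane marker. Extra enzyme and fragments in knockout lysosomes support delivery. You need the inhibited half because digestion can erase that excess, though finding nothing remains inconclusive.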